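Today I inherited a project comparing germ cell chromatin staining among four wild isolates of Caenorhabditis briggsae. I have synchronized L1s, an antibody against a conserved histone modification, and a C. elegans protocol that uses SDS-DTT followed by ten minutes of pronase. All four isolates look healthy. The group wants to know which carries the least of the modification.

My dimmest isolate might simply be the hardest to open. Apparently normal C. elegans strains need anywhere from 7 to 30 minutes of pronase, and the odd one resists even that. I cannot assume those timings transfer to C. briggsae, so I will pilot each isolate and check that somatic nuclei stain. Instead of stopping everything at ten minutes, I will examine a drop from every tube every few minutes and quench each when fragments and free cells begin accumulating. An isolate that never opens cannot be scored as lacking the modification.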